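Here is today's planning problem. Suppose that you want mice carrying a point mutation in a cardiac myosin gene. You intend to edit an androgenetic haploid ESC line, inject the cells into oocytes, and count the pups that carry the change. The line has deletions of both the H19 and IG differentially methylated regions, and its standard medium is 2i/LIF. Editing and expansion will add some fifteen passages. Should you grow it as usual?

You should, and I want you to see why. Think about when culture medium threatens this kind of experiment. An unmodified androgenetic line depends on paternal methylation at those two regions to substitute for sperm. It loses that methylation in 2i, and it also loses it gradually in serum with a2i, where a Src inhibitor replaces the MEK inhibitor. For such a line, we keep a2i/LIF throughout, derive in serum medium and move to serum-free N2B27 after a passage or two.

Now look at our genotype. Both regions are deleted, so neither has any methylation left to lose. The deletions largely mimic the effect of the paternal marks on nearby genes, and these lines give good birth rates in ordinary 2i. The work therefore follows the usual order.

First, thaw the cells into their normal 2i/LIF and confirm the two deletions by PCR, as you would confirm the identity of any line.

Second, sort for haploid cells by DNA content, and repeat that periodically, because the cultures drift toward diploidy.

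Third, introduce your editing reagents, pick single colonies and sequence the myosin target. Keep several correct clones, check that they still contain plenty of haploid cells, and freeze them.

Fourth, inject haploid donor cells into mature oocytes, activate the reconstructed embryos and transfer them to pseudopregnant females.

Fifth, count the births against the number of embryos transferred, and genotype the pups. They inherit the two deletions along with your mutation, so follow all three alleles when you breed them.

None of these steps calls for a new derivation or a different medium. Keep the line in 2i/LIF and begin the editing.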